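Detergent gels are meant to pull protein complexes apart and sort the pieces by size. Glutaraldehyde fixation holds proteins together but reacts poorly with double-stranded DNA, so bound DNA should escape. Nevertheless, short labelled DNA travels with mildly fixed p53 protein on cold gels. Whether it is bonded or trapped is unknown.

Viability staining offers a second surprise. Tuberculosis bacteria loaded with calcein violet and Sytox green keep their live or dead colours after formaldehyde fixation, although nobody has established why. Both signals persist through a step that seems certain to remove them.

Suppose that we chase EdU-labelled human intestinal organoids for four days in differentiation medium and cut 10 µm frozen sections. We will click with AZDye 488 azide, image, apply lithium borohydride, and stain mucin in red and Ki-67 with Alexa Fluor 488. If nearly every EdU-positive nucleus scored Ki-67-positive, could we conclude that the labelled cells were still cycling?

That inference also takes a signal's disappearance on trust, when retained labels can be unexpectedly tough.

| Case | Signal | Supposed eraser | Effect of survival |
|---|---|---|---|
| Gel | Bound DNA | Detergent | Binding is measurable |
| Bacteria | Viability dyes | Formaldehyde | Viability is readable |
| Organoids | Clicked dye | Borohydride | EdU is read as Ki-67 |

Only in the last row does survival mislead. Cells that had stopped dividing could give the very same picture, so the result would establish neither cycling nor exit.

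In paraffin-embedded mouse tissue, clicked AZDye 488 resists repeated borohydride, unlike similar dyes on antibodies. For frozen organoids this is a suspicion, so take an adjacent section through every step while omitting the Ki-67 antibody. The share of EdU-positive nuclei crossing the Ki-67 threshold estimates the false-positive rate. To answer the biological question, stain another section with Ki-67 in far red, keeping green for EdU alone once it has been clicked.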